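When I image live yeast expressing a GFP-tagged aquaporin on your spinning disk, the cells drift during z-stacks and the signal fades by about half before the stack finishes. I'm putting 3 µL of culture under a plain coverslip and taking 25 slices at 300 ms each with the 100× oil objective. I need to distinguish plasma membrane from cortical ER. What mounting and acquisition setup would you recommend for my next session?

I'd stick the cells to a concanavalin A coated glass-bottom dish and take just a few slices through their middle. The drift is most likely liquid moving under the coverslip, and 7.5 seconds of illumination per stack is more than this question needs.

Cover a No. 1.5 dish with 1 mg/mL concanavalin A for 10 to 15 minutes, then rinse. Let log-phase cells settle for ten minutes, wash off the loose ones and add synthetic medium, since YPD fluoresces. Allow 15 minutes on the stage for the temperature to settle. If cells won't stick, use a 2% agarose pad made in medium and seal the coverslip with VALAP. If the whole field still drifts in focus, use focus lock if available.

Keep the 100× objective, find cells in brightfield, and take three to five slices 0.3 µm apart. Start at 100 to 150 ms with your current laser power, then lower the power until fading is under about 10%. Check that the laser is off between exposures and leave binning off. For dim cells, put the light into one good midplane image, and use a fresh field each time.

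The two membranes are too close to resolve by confocal microscopy, so you'll be judging by pattern. ER usually gives a broken rim, cytoplasmic strands and a ring around the nucleus, which is your best clue. Plasma membrane gives a more continuous outline without that ring. Coexpress mCherry-HDEL or Sec63-mCherry, image both colours sequentially at each slice, and trace intensity around the rim in 30 or more cells. GFP persisting across gaps in the ER marker supports a plasma membrane pool. Include untagged and single-colour controls, and ideally Pma1-GFP for comparison.

If you have no marker strain ready, add FM4-64 to chilled cells and image immediately, before it is internalised. Should the result remain ambiguous, a strain lacking the ER to plasma membrane tethers pulls most cortical ER away from the rim.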